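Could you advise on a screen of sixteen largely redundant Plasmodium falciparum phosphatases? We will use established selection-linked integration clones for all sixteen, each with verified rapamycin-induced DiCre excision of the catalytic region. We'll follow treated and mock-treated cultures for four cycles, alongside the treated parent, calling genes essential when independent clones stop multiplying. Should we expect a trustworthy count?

Rapamycin toxicity comes to mind first, but your treated parent would reveal it.

Hunting rare exceptions in a mostly ordinary set does invite overcounting, because small technical faults can outnumber real effects. In crystal screens, wandering protein loops can similarly produce more apparent binding than bound molecules do. In direct disruption screens, constructs that never integrate make dispensable genes look essential, so those genes must stay undetermined.

That error requires failure to obtain a line to count as a result. All your lines already exist, and you will watch what follows verified inactivation.

Expect a sound count, probably a small one, and proceed as planned. Label genes whose loss stops proliferation "Essential", and the rest "Dispensable in vitro".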